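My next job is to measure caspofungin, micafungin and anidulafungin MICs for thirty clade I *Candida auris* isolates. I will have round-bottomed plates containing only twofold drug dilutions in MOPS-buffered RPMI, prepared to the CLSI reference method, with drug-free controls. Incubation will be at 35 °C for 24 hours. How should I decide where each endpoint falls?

First I should ask whether I will be observing growth itself or something that substitutes for it. Substitutes based on metabolic activity can go on signalling after a drug has checked multiplication. That is why this species and caspofungin ring a bell: on YeastOne plates, a wild-type isolate can give a wholly pink row and be called resistant, unless the reader disregards color and judges growth.

That error requires a metabolic dye for the inhibited cells to convert. My wells hold drug and medium with no such dye, so I will already be looking at the cells themselves.

The ordinary reference endpoint applies to all three drugs. At 24 hours I will view the wells with a reading mirror and record the lowest concentration giving about 50% less growth than the drug-free control.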